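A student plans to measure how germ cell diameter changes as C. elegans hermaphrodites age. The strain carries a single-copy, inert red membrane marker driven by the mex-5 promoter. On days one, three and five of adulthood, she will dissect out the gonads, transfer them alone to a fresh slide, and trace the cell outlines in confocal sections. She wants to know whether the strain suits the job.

**When can a germline promoter mislead?**

It can mislead when a conclusion requires the product to be only in the germline. Single-copy genomic rme-2 driven by mex-5, for example, can also give intestinal signal.

**Could intestinal signal affect these diameters?**

It could not. The marker merely outlines recognizable germ cells, and the gonads are imaged alone, so gut fluorescence cannot overlap the measurement.

**What should the student do?**

Choosing the marker by its promoter is enough here. She should use the strain as it is and trace the cells as planned.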